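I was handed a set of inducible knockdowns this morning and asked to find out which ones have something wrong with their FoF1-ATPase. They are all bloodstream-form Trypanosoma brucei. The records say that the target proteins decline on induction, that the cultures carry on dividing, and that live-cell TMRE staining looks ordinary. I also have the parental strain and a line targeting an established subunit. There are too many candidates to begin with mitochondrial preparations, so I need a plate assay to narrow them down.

Those healthy cultures tell me little, because the enzyme has so much capacity to spare. My instinct is to add oligomycin, but a strong knockdown might only halve its EC50, and I would lose milder defects in the scatter. I will do better to squeeze the substrate supply by blocking the ADP/ATP carrier with carboxyatractyloside. There I can hope for a drop of tenfold or more. Perhaps this is because carrier and enzyme work in series, or because carrier levels fall too. Neither explanation is proven.

The evidence is slim and confined to structural subunits, so I will begin by testing both drugs on the established line and the parent, plus and minus inducer. What counts is separation relative to replicate noise, however much compound it takes. I must check price and solubility first, since whole cells may need millimolar levels. The 1 µM used on permeabilized cells would mislead me.

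Next I will induce for roughly four days to let old complexes disappear, adjusting from blots and growth curves. Each plate will hold both induction states, each with its own untreated wells. Ten doses in threefold steps, descending from a maximum chosen in the pilot, should capture both curves.

From the resazurin readings I will compute uninduced EC50 over induced EC50. Where the uninduced curve never falls halfway, I can only give a lower bound. My cutoff will come from how much the parental log ratios vary.

A positive could still be a carrier or ATP supply problem. I will therefore blot for the carrier, look for lost monomers and dimers and accumulated free F1 on blue native blots, and follow ATP-driven polarization with safranin O after permeabilization. I will not treat shift size as the amount of complex lost. Any line that starts dying needs direct examination within the first two days or so, and I cannot assume any of this holds in insect-stage cells or without mitochondrial DNA.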